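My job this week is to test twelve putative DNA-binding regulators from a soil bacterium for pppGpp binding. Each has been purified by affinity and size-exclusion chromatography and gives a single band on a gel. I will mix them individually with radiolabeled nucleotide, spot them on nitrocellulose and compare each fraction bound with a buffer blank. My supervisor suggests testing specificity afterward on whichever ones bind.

Would anything be missed in that order? In lysate screens it can be, because other GTP-binding proteins capture the probe and widen the plate spread, which justifies running every well with and without unlabeled GTP. My proteins are pure, however, and each is judged against buffer. There is no host background for GTP to remove, and no sample can depress another's score. I will follow the suggestion: assay all twelve with probe alone, repeat and titrate those above the blank, and then challenge the binders with cold GTP and pppGpp.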